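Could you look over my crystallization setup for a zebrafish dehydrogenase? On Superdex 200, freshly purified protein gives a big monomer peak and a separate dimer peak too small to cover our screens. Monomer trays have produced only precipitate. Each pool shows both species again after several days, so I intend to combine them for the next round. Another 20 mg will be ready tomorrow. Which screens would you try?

Keep your screens, but test the dimer separately. It may be the only form that crystallizes, and only when freshly isolated. A few days at 4 °C can make it the larger peak, so refrigerate half of tomorrow's batch at several mg/mL. This is not established for every protein, so follow dimer area / (monomer + dimer areas) daily for at least three days, stopping if aggregates grow. When it flattens, repeat size exclusion with plates waiting. Concentrate and screen each peak immediately under identical conditions, and flash-freeze the rest.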